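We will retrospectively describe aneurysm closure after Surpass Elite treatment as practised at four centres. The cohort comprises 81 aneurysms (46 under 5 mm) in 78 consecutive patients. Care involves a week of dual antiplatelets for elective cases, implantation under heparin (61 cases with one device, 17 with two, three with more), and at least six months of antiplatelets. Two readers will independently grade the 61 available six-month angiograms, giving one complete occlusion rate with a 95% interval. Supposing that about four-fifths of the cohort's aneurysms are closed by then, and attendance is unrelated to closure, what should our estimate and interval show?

I start with the denominator, which is the 61 angiograms. If attendance is unrelated to closure, the missing quarter costs precision without biasing the rate. Taking one aneurysm per angiogram, I expect about 49 to be closed, with a standard error of roughly five percentage points. With 81 aneurysms in 78 patients, clustering will barely affect that.

I do wonder whether overlapping stents could lift the pooled rate and conceal poor results with one device. Only 20 of the 81 aneurysms received several, though. If about 65 are closed overall, and all 20 of those are among them, single devices must still have closed 45 of their 61, or about 74%. Even that extreme leaves a gap of only six points. Besides, the aim is to describe treatment as practised, and using extra devices is part of that practice.

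So I expect an estimate near 80%, about 49 of 61, with a 95% Wilson interval of roughly 69% to 88%, although sampling could easily move the estimate five points either way. I would report it as six-month complete occlusion under these four centres' practice, in a cohort where over half the aneurysms were under 5 mm.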